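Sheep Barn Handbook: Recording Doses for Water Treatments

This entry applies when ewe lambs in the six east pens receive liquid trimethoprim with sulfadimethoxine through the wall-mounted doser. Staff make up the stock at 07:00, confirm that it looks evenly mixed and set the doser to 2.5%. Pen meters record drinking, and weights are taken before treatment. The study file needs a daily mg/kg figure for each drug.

A trimethoprim figure scaled from sulfadimethoxine could be over ten times too high, because trimethoprim can be selectively lost even from fresh, evenly mixed stock.

1. Sample several troughs before renewal and about 1, 4, 8 and 12 hours afterwards, because delivery changes over time.
2. Assay both drugs, since one reaching target cannot vouch for the other.
3. Total each drug's mg/L times L/kg consumed across the day's intervals, so each dose rests on its own measurements.
4. Never apply a borrowed loss percentage, because evidence across products and pipework is scarce.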